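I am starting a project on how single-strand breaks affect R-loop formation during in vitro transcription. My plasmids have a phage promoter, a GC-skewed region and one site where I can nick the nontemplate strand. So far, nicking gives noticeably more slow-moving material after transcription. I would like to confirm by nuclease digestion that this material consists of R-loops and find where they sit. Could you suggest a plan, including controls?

Plan for RNase H to increase S1 cleavage. On intact DNA it restores the duplex, but a nick lets the displaced strand peel off and pair with itself. Removing the RNA can then leave a template gap where S1 severs the molecule.

1. Run a DNA folding prediction on the nontemplate sequence downstream of the nick. Stronger folding tends to mean more forks, though there is no established cutoff.
2. Verify nearly complete nicking. Linearize so that the pieces flanking the nick will resolve.
3. Prepare sixteen reactions: nicked or unnicked, transcribed or untranscribed, each with no enzyme, S1, RNase H or both.
4. Titrate S1 until it barely cuts nicked, untranscribed DNA, since a bare nick is also a target.
5. Most importantly, deliver the two enzymes together, because gaps may close. If you try sequential digestion, vary the delay and retain a simultaneous reaction.
6. Calculate the products from total length L, distance n from the upstream end to the nick, and hybrid extent h, roughly 100 to 200 nucleotides. Expect a crisp band at n and a smear near L − n − h.

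On a native gel, S1 alone should mostly remove your slow material. The two products should be strong only with nicking, transcription and both enzymes. Plenty of DNA will remain full length, and unnicked samples should hardly break.

If structure persists, do not assume RNase H failed. Test for loss of the S9.6 supershift. A vanished nontemplate bisulfite footprint does not prove reannealing, either. If you have atomic force microscopy, look for forks or blobs surviving only on nicked DNA.

The support is largely qualitative and comes from one region on linear plasmids, with cleavage shown only by simultaneous digestion. Hairpins are inferred, gap lifetimes are unmeasured, and forks have not been shown in cells. A weakly folding flap may simply reanneal, so let your controls decide.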